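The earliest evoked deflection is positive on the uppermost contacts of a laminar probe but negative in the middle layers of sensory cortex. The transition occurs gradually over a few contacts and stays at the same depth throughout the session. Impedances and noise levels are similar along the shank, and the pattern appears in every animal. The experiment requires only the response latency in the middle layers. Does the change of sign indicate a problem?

No, this is the normal laminar polarity reversal, and you can go ahead with the latency measurement. Thalamic input drives current into cells in the middle layers, making the extracellular voltage negative there. The return current leaves the cells closer to the surface and makes the upper contacts positive. A gradual transition at a stable depth in every animal is just what a well-placed, stable probe should show.

For the latency, I'd do the following:

- Use the middle-layer contact with the earliest large negative deflection, or average it with its immediate neighbors. Stay a few contacts below the reversal, where the signal is small and its timing is unreliable, and don't average across it.
- Measure onset on the trial average, as the first point that falls 3 standard deviations below its prestimulus baseline and stays there for about 5 ms. If amplitudes or trial counts differ between conditions, use time to half of the first peak, since larger or cleaner responses cross a noise threshold sooner.
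- Filter lightly, for example 1 to 300 Hz, with identical settings throughout. Heavy zero-phase filtering can make the onset look earlier, while causal filtering delays it.
- Keep a reference outside the responding tissue, because a common average along the shank mixes the laminar response into every channel.
- Correct for any delay between the trigger and the physical stimulus, which can easily exceed the latency differences you care about.

If the choice of contact is unclear, compute the current source density from the trial average and take the earliest middle-layer sink. Otherwise, the negative deflection is all you need.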